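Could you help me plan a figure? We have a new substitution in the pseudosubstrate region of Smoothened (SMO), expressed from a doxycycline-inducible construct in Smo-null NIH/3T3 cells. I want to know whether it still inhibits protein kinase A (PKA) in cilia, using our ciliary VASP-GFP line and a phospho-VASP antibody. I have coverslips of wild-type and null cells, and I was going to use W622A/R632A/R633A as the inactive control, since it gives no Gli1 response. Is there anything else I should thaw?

Thaw or make A635S. Your triple mutant is inactive for transcription, but you should expect it to lower phospho-VASP anyway. If you count on it for a high signal, a working assay will look broken. A635S, designed to convert the pseudosubstrate into a PKA substrate, does weaken suppression, though not necessarily to the null level.

Match ciliary SMO across the expressing lines, and make separate predictions for staining and Gli1. Apply 100 nM of the agonist SAG for 24 hours, saving parallel wells for RNA. Follow with 15 minutes of forskolin, titrated from 100 nM to a midrange response that H89 blocks. Subtract local background from each channel, divide ciliary phospho-VASP by GFP, and compare biological replicate means.

If your mutant still suppresses, test Gαi/o involvement with pertussis toxin (100 ng/mL, 16 hours), using SSTR3 to verify the treatment. Show both readouts even if they disagree, because low staining establishes neither normal PKA binding nor signaling.

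Labs have had mixed results here, so keep the triple mutant on the plate and see whether yours behaves as expected.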